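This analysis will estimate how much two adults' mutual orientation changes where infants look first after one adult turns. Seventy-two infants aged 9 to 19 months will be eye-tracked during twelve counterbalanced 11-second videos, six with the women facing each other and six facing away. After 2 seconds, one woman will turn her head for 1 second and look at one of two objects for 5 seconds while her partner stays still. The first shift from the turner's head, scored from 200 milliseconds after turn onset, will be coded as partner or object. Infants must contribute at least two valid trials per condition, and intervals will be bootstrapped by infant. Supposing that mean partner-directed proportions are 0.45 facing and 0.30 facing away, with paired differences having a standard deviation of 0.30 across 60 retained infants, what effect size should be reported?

I'm comparing each infant with themselves, so the natural estimate is the mean paired difference, 0.45 minus 0.30, or 0.15. Its standard error is 0.30 divided by the square root of 60, about 0.039.

I wonder about proportions based on as few as two trials. They are noisy, but that noise is already in the observed standard deviation and the infant-level bootstrap. It lowers the standardized effect without systematically shrinking the raw difference. Could losing twelve infants mislead me? They would need an average difference of minus 0.75 to cancel the effect, which is implausible.

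I also notice that scoring begins before the turn finishes, so some shifts may follow the woman's initial orientation. That matters for claims about social understanding, but orientation is the manipulation, and such shifts belong in an estimate of where infants look first.

I would report a 15 percentage point increase in partner-directed first shifts when the adults face each other, 45% against 30%, with a 95% interval of roughly 7 to 23 points, to be replaced by the bootstrap interval. The standardized effect is Cohen's dz of 0.50, labelled as using the standard deviation of paired differences. Both describe first shifts that reached the partner or an object.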